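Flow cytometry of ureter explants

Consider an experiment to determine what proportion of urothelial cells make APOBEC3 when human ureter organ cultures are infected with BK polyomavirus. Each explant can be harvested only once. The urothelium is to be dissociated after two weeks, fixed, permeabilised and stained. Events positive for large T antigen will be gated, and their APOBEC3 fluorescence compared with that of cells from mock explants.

This design would make responsive tissue look unresponsive. APOBEC3 is scarcely detectable at two weeks, although viral protein is widespread. By three weeks it is plentiful, chiefly in antigen-negative cells beside those being extruded, perhaps in response to interferon released locally upon damage. A large T antigen gate therefore excludes most responders.

Harvest at about day 21, and section a reserved piece to check that VP1-positive cells are leaving the surface. Gate on all single urothelial cells, plot APOBEC3 against large T antigen, and count both APOBEC3-positive quadrants relative to mock.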